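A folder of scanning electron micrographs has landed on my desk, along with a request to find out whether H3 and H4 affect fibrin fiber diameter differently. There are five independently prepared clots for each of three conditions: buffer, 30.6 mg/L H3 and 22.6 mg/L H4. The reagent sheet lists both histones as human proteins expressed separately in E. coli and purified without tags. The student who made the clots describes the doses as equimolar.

Can I trust "equimolar"? I could not if the H3 tube had been filled from type VIII-S thymus powder. That arginine-rich preparation appears, on thin evidence, to hold far more H4 and H2 variants than H3. I might then have been comparing H4 with a mixture containing plenty of H4.

The reagent sheet settles it. Each protein was made separately in a bacterium that has no core histones of its own. The arithmetic also holds: 30.6 divided by 15.3 kDa and 22.6 divided by 11.3 kDa both come to 2.0 µM. I will keep the labels and get on with measuring.

First I will have the filenames coded so that I cannot see the treatment. Then I will lay a fixed grid over each image and measure the fibers at its intersections. Each clot will contribute one median diameter, giving five independent values per condition. I will compare H3 with H4, and each with buffer, and report the differences and their uncertainty under the individual histone names.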